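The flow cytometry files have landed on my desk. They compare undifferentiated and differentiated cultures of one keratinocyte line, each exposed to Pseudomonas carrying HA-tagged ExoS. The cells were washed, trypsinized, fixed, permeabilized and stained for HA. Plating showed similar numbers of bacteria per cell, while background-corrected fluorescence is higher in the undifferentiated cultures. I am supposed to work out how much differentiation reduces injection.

A cytometer totals the fluorescence of each cell, wherever it originates. Trypsin has stripped exposed protein, but ExoS secreted by engulfed bacteria remains, as does any the antibody can reach within them. If differentiation reduces engulfment, fluorescence could fall with surface injection unchanged. Plating would miss this because attached and engulfed bacteria both form colonies.

So I need microscopy of both culture states under the same infection conditions, plus a time before rounding. I will mark exposed bacteria with one fluorophore, then fix, permeabilize and mark all bacteria with another, adding HA and actin stains. Anything bearing only the second bacterial label counts as internal. Across independent runs, I will tally both classes in around 150 cells per state and note whether HA clusters around internal bacteria.

Then I will set the fold change in fluorescence beside the fold changes in internal and external bacteria per cell. Comparable uptake would support an injection difference. If fluorescence falls in step with internal counts, I will report both decreases together, since correlation cannot apportion the signal between routes.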